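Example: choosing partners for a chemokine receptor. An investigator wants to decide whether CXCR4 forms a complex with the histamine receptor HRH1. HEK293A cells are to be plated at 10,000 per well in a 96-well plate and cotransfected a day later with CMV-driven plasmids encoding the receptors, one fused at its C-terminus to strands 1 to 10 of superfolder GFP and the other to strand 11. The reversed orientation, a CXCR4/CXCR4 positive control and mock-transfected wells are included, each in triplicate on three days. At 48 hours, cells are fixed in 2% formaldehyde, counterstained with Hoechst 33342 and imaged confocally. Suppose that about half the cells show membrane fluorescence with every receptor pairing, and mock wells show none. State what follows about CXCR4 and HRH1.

Superfolder GFP split into strands 1 to 10 and strand 11 was engineered to assemble spontaneously. The fragments need no interacting partners to bring them together, only access to the same compartment. Once joined, they essentially stay joined, so fluorescence accumulates from past encounters.

Here both fragments sit on cytoplasmic receptor tails, and CMV promoters load the same membranes with large amounts of each. Could chance encounters be too rare to explain the signal? Membrane receptors diffuse at roughly 0.1 square micrometres per second, so at these densities they meet neighbours within seconds or less, and they have much of 48 hours to do so. Two unrelated membrane proteins would be expected to fluoresce too.

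The controls do not separate these possibilities. Mock wells exclude autofluorescence, while the reversed orientation and CXCR4/CXCR4 pair would light up through self-assembly just as readily. Fluorescence in half the cells probably reflects cotransfection efficiency.

It therefore follows only that both fusions are expressed and their tags can reach each other. The result neither establishes nor excludes a CXCR4–HRH1 complex.

The investigator should pair CXCR4 with an unrelated membrane protein carrying a cytoplasmic tag at matched expression, to reveal the background. To test association itself, a reversible readout is needed, such as BRET titration at low expression with the same negative control, ideally supported by evidence from receptors at endogenous levels.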